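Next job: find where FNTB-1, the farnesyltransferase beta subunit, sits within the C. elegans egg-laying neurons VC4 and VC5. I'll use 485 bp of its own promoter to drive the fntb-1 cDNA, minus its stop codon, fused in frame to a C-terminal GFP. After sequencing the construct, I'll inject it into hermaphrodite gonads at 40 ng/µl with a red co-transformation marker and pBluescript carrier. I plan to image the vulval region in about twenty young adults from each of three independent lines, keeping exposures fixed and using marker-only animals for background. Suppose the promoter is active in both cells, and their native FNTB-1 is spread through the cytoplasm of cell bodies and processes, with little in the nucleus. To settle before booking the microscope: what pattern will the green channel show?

If your images misled you despite three agreeing lines and a clean background, the cause would have to be something all the lines share, so I would look first at the fusion itself. Sequencing cannot show whether GFP disturbs folding or pairing with the alpha subunit. However, the CaaX motif that a C-terminal tag would block belongs to the enzyme's substrates, and FNTB-1 does not rely on one for its location. Even an inactive fusion would probably stay cytosolic. To change the picture, the tag would have to cause aggregation or be extensively cleaved off, and nothing here makes either likely.

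The next shared feature is the multicopy array, which could make more beta subunit than there is alpha to pair with. Could the excess fill the nucleus? The fusion alone is roughly 70 to 75 kDa, large enough to enter only slowly by diffusion, and the heterodimer is larger still. Overexpression might give some nuclear haze or a few puncta in the brightest animals, but is unlikely to replace the overall pattern. Dim animals will be your best guide.

Finally, marker-only animals cannot reveal transgene signal from neighbouring cells. This is a widely needed enzyme, so vulval tissues may also glow. That could obscure stretches of thin process, but confocal sections should separate the cell bodies, and a red VC marker would settle any doubtful identification.

You should expect diffuse green cytoplasm in the VC4 and VC5 cell bodies flanking the vulva, with darker nuclei and fainter signal along the processes, matching the native distribution. Brightness will vary, and array mosaicism will leave one or both cells unlabelled in some animals. Go ahead and book the microscope, preferably a confocal. You would need mutant rescue to claim that the fusion is functional, but it should show this pattern either way.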